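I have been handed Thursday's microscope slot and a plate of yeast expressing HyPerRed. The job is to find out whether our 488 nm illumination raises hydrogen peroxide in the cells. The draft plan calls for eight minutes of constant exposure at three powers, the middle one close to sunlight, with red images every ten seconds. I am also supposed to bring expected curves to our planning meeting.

I should book matching runs of the peroxide-insensitive C199S variant at all three powers and divide the sensor traces by them. Without those runs, I cannot separate oxidation from bleaching.

My instinct was to draw three climbing lines. But peroxide can only roughly double this probe's brightness, and blue light will be destroying its fluorescence throughout. I will draw a shoulder at 1.0 lasting about two minutes, then three descending lines, with the highest power at the bottom even if it makes the most peroxide. There is little evidence on shoulder length, so I will time ours.

What I am looking for is a sensor that dims more slowly than its control. I will scale each cell's median to its value before exposure, then calculate R = scaled sensor/mean scaled C199S, frame by frame within each power. Those are the curves I expect to climb, with the highest power on top.

Could I save time by fitting an exponential to the sensor itself? No, that would absorb the response. I must also mention that R is relative and assumes equal bleaching of both probes.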